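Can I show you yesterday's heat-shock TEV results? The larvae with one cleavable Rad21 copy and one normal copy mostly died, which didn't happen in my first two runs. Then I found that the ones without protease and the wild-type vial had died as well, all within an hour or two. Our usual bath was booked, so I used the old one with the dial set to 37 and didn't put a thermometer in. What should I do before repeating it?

Check the old bath with a reliable thermometer, because it almost certainly ran hot. Wild-type larvae normally survive an hour at 37°C, but a few degrees more can kill them that quickly. Yesterday's run therefore tells you nothing about Rad21.

Measure at vial depth at the same dial setting, watching for overshoot over a full shock period. If it really holds 37°C, check whether the vials flooded, the plugs got soaked or the shock ran long.

Repeat with fresh larvae and the same controls, ideally in your usual bath, using your original timing and a thermometer in a dummy food vial. Keep the plugs dry and return the vials promptly to their normal temperature. If you must use the old bath, adjust it by thermometer and try one wild-type vial the day before.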